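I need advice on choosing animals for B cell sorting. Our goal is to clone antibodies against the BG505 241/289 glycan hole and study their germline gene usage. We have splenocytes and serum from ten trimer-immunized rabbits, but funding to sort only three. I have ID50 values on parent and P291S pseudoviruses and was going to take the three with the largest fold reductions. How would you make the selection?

A reduction on P291S arises whenever the serum relies on antibodies that the mutation obstructs, and these include C3/V4 antibodies as well as hole antibodies. Your ranking could therefore send you after the wrong lineages. The frequency of this in rabbits is unknown, so rescreen first.

Run the parent against separate 241, 289 and 465 knock-ins, single 339, 363 and 392 glycan deletions, and 357–360 and 396 variants, with hole and broadly neutralizing controls. Compute 100 × mutant ID50 / parent ID50, taking under 50% as a drop, or less with noisy replicates.

Choose rabbits that drop on S241N yet hold up on most C3/V4 variants. Keep those that drop on both as possibly mixed reserves. A drop confined to P291S identifies no epitope.

Give low priority to sera that tolerate S241N but drop at 357–360 or 396. These are C3-region responses, likely C3/V4 if they need glycans 339/392. They may be C3/465 if T465N is the only knock-in that escapes, although that separation is unproven.

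Before analyzing gene usage, image representative Fabs on the trimer, because S241N sensitivity can also select fusion-peptide antibodies.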